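A hearing researcher would naturally assume that when the stain for hair cells disappears, the cells have died. But in cultured mouse inner ear, high doses of cisplatin nearly erase the identifying protein, MYO7A, probably by blocking protein synthesis. The cells remain, and their staining returns after the drug is washed away.

Fly biologists can be similarly deceived. In larvae kept from pupating, certain neural tumours become dormant and many of their cells lose a fluorescent lineage label, possibly because transcription slows. A tumour that has merely paused seems to shrink. Both counts mistake a change in what cells make for a change in how many exist.

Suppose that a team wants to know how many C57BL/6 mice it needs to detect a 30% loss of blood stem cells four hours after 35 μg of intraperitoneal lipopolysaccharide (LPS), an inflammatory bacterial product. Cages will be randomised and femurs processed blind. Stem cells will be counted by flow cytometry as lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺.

Any sample size calculation here assumes that the cells' identifying badges survive the treatment. If one comes off, every treated animal is miscounted in the same direction, and replication only strengthens confidence in the mistake.

LPS takes the place of cisplatin or dormancy, and the vulnerable badge is CD201. Should the fraction of stem cells carrying it halve, the team would announce a 50% loss with every cell still present.

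CD201 is known to drop sharply by four hours after LPS. The conventional definition, lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺, gives steady numbers under these conditions, though other doses or times would need a pilot. The team should apply that definition to both groups, use counting beads to obtain cells per femur, and calculate group size from the mouse-to-mouse variation in that count. CD201 brightness and percentage positive belong in the analysis plan as separate outcomes.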